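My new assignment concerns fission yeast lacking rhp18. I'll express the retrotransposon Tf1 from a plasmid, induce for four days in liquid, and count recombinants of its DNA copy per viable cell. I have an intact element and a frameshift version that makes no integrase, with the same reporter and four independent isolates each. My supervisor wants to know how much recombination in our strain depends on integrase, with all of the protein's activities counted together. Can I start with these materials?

Let me think about when a frameshift misleads. With plasmid-expressed Tf1 in an otherwise normal fission yeast host, it leaves around half of recombination, while a stable but catalytically dead integrase leaves around two-thirds. That matters if I use the frameshift to represent a block in integration alone. It would also matter if I claimed a noncatalytic role in the rhp18 deletion, because the frameshift removes any residual integration events that get counted as recombinants too.

But I've been asked for all of integrase's activities together. Taking away the whole protein is exactly the comparison for that. Whether a lost recombinant needed catalysis or only the protein's presence, it belongs in my total.

I'll calculate recombinants per viable cell for each isolate and average within each construct. The integrase-dependent fraction is one minus the frameshift mean divided by the intact mean, both measured in the deletion strain. I'll report it with the variation among isolates. The materials I have are the right ones, so I'll start the cultures.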